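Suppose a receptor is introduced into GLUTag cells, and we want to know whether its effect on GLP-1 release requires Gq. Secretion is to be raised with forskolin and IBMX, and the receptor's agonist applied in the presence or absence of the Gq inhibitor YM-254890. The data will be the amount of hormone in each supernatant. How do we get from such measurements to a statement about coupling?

Each reading arises from two things: the secretion driven by the stimulus, S, and the factor by which the agonist changes it, R. An agonist well therefore gives S × R with vehicle and S′ × R′ with YM. Comparing those wells directly isolates the receptor only if S′ equals S.

With forskolin/IBMX, it does not. YM suppresses that response in GLUTag cells without any added receptor, even at 100 nM, for reasons that are unknown. The fall in S can make a stimulatory receptor look Gq-dependent or conceal relief from an inhibitory one.

We therefore need a stimulus that YM spares. Phorbol 12-myristate 13-acetate (PMA) at 300 nM qualifies, raising secretion about fourfold. We also need R to differ clearly from 1, and PMA can weaken a receptor's effect. The procedure follows from these two requirements.

1. Titrate YM against agonist-evoked calcium flux. Take the lowest maximally inhibiting dose, checking that calcium responses to 15 mM KCl survive. For secretion, 100 nM YM, a 15-minute pretreatment and two hours of stimulation in 1 mM glucose are workable.

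2. Measure basal, PMA-only and PMA-plus-agonist secretion, with and without YM, in control and receptor-expressing cells. Verify both requirements.

3. If PMA hides the effect, try 50 mM KCl. Limited evidence suggests it largely escapes suppression, but you must check that it reveals your receptor.

4. Calculate R as a percentage, 100 × (stimulus plus agonist)/(stimulus alone), separately for vehicle and YM, and inspect the raw values. This also works with forskolin/IBMX at 10 µM each, but a conclusion from that suppressed baseline alone is provisional.

PMA activates protein kinase C downstream of Gq, so it might bypass a Gq contribution, and its ability to reveal one isn't established. With that limit stated, read a clear, unchanged effect as not needing Gq, and take R moving toward 100% under YM as support for Gq involvement.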